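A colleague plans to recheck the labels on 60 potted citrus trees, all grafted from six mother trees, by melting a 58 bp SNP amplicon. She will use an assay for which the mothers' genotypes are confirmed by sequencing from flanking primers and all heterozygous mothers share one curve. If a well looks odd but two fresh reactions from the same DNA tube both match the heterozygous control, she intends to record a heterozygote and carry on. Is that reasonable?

Her rule is sound. An unusual curve calls for a new assay when it is reproducible. That can happen in pummelo when a heterozygote carries a second heterozygous site anywhere under a primer, including the 5' tip. Because the distortion goes with the tree's DNA, it returns when that DNA is amplified again.

The deciding detail is that she will accept the call only when fresh reactions from the same tube are normal. An oddity that vanishes in this way points to a mishap in one well, such as a loading error. Her assay also has a single heterozygote shape and agrees with sequencing in the very clones she is testing.

She should run both homozygotes, a heterozygote and a water blank on the plate, compare normalised and derivative curves with those controls, and check each call against the labelled mother. For a stray well, she should log the repeat and use its result. The plan can proceed with the existing primers.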